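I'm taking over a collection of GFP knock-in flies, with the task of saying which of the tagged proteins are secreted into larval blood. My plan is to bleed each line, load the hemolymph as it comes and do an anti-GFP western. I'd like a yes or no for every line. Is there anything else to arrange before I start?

Each lane will come from a tiny, unenriched sample, and will show a fusion only if its signal clears the background. Even among proteins known to circulate, somewhere near half or more don't show. So I can't translate a blank into "not secreted" or "barely expressed".

I'll get several known circulating proteins tagged like mine, blot them at the same load beside untagged larvae, and work out the fraction missed. One control couldn't give me that. If the fraction is large, my blanks get "inconclusive" and a second assay before I drop any.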